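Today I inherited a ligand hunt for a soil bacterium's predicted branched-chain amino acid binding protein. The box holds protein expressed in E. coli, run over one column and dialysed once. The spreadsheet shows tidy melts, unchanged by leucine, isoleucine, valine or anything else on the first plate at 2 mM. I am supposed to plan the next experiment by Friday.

Could host leucine still be sitting in the site? I am tempted to dismiss that, since equilibrium theory predicts a shift from excess ligand regardless. But these proteins can go from no response to roughly 10 °C after exhaustive dialysis, so I cannot trust that argument. Rebinding can defeat a single bath. I will use four well-stirred changes, then rerun the identical plate with 30 µM protein before choosing anything new. The precedent is slim, so I will include untreated protein to see whether stripping made the difference.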